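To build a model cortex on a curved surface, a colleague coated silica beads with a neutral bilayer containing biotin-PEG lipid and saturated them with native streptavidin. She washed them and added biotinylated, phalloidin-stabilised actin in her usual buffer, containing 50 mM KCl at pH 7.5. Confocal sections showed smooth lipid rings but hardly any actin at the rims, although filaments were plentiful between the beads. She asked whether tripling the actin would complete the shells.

The buffer should change before the actin concentration does. Native streptavidin has a pI near 5, so both it and actin are negative at pH 7.5. In 50 mM KCl they repel, and biotin cannot bind a pocket it never reaches. That applies on a bead just as on a coverslip, and concentrated actin is likely to add clumps.

She should load in 0.5–1 M KCl to screen the repulsion, using 10–100 nM actin for about ten minutes per addition until rim fluorescence stops rising. She should then wash at the same salt concentration and confirm that the shells persist in imaging buffer. Beads blocked with free biotin, handled in parallel, will show how much attachment is nonspecific.

If she must stay at 50 mM, neutravidin is a suitable replacement. She should not carry the high-salt recipe over to avidin, which is positive and captures actin well at low salt but poorly at 1 M.

Support for these choices is largely qualitative, so a short salt series on her own beads is worthwhile.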